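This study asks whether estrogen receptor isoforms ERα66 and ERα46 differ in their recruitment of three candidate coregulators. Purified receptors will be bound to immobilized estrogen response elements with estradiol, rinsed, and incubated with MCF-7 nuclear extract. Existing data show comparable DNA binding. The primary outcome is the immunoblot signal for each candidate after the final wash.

Inputs will be set separately, because excess receptor can depress recruitment despite rinsing and spare DNA capacity, and optima may differ several-fold. Whether these isoforms behave this way is unknown. Each will undergo the full assay under final conditions in a twofold series from 0.06 to 4 µg, extended if an extreme performs best. We will adopt the lowest input yielding near-maximal recovery of the established coactivator SRC-3 above receptor-free beads. Candidates will be compared at those inputs in three independent pulldowns, both as absolute signal and as background-subtracted signal divided by retained receptor.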